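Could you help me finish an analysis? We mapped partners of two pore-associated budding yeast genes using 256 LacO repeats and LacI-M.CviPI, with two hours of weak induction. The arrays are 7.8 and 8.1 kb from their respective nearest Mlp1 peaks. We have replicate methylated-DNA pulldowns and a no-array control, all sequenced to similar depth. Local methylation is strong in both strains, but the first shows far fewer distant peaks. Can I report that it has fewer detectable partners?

Yes, provided formal calling bears it out. A low count is suspect when the array lies within about 3 kb of a pore anchor, where restricted motion probably hides many encounters. Both of yours are about 8 kb from the nearest anchor, so that concern does not apply. Keep these strains and run the ordinary comparison.

1. Tally reads in each nucleosome-depleted region, since fixed windows dilute the signal.
2. Test each strain against the control, retaining regions with log2 fold change above 0.7 and adjusted P below 0.05.
3. Total the retained regions that lie more than 30 kb away or on another chromosome, and check that the replicates support the difference.
4. Compare the Mlp1-bound share of each partner set with the share among all nucleosome-depleted regions.
5. Verify a few pairs by targeted 3C. If you also want to claim pore dependence, repeat the mapping with both MLP1 and MLP2 deleted.

Then state that the first locus has fewer detected long-distance partners under these conditions, giving the two distances beside the totals.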